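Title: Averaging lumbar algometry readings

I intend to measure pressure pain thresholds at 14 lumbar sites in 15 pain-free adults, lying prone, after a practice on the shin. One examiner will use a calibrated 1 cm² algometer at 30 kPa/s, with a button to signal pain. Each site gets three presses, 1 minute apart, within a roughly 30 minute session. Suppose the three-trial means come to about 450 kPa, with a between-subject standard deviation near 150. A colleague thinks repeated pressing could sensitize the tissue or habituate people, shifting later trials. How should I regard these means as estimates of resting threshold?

I'm using the mean of three presses to stand for an undisturbed threshold, so I need to ask what differs by the second and third. The tissue has recently been loaded, and the person knows what to expect. Sensitization would lower the readings and habituation would raise them, and I can't assume they cancel.

How much drift would matter? If both later trials moved by 10%, the mean would move by roughly 30 kPa, only a fifth of the between-subject standard deviation. Even that seems generous. Each press lasts about 15 seconds and stops at the first pain, while a minute's recovery is well beyond the few seconds over which temporal summation operates. Healthy tissue usually tolerates this with little drift, and the shin practice should absorb much of the initial learning. The same reasoning makes substantial buildup across the session unlikely.

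There is also a difference between calibration and use: a person takes time to press the button. That error always points upward, so averaging won't remove it. But roughly 0.3 seconds at 30 kPa/s adds only about 10 kPa, or 2%, and it is part of any threshold measured this way.

I would regard the means as sound estimates of resting pressure pain threshold for this probe, loading rate and posture. I would report about 450 kPa with a standard deviation of 150, keeping all three trials. Showing the means by trial number would answer my colleague, but I expect any shift to be small and would apply no correction.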